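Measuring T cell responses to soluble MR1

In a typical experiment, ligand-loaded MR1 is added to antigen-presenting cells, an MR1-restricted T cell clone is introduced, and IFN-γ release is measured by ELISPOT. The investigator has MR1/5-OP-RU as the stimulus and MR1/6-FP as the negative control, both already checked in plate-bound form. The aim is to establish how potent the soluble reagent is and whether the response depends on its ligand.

A control must be validated at every dose with the presenting cells included. Plate-bound MR1 tests direct recognition, whereas presenting cells take up the reagent. MR1/6-FP that is silent on plastic can stimulate at high concentrations with monocyte-derived dendritic cells, so assuming a flat control exaggerates specificity. This behavior is documented for only one clone and should not be presumed for other presenting cells or for staining.

1. Prepare matched dilutions of both reagents, from well below 0.1 pM to the highest planned dose. Expect half-maximal agonist tetramer responses around 0.2–1 pM with dendritic cells. Cell lines need several hundred times more.

2. Define background using presenting cells and T cells without reagent. Plot 6-FP separately against this baseline, looking for a rise at the upper end.

3. Select a dose that gives a clear, unsaturated 5-OP-RU response while 6-FP remains at background. This choice matters most.

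4. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where EC50 is the half-maximal dose and h is the slope. Compare EC50 values by an extra sum-of-squares F-test. For a control without a plateau, report where it leaves background.

5. Examine any rise using plate-bound reagent, wells without presenting cells, and anti-MR1 versus isotype antibody. Block across the series, since saturation can conceal the roughly thirtyfold shift in the agonist curve. Trace agonists, increased surface MR1 and innate activation by contaminants remain untested explanations.

6. Compare delivery formats per ligand, multiplying tetramer concentration by four, assuming full occupancy. With dendritic cells, expect monomer to be about four times as potent as tetramer and twenty times as potent as free 5-OP-RU.

7. Verify 5-OP-RU transfer with MR1-knockout presenting cells. The response should vanish, return with wild-type MR1, and stay absent with a mutant unable to present 5-OP-RU. Calling 6-FP an agonist would require separate controls.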